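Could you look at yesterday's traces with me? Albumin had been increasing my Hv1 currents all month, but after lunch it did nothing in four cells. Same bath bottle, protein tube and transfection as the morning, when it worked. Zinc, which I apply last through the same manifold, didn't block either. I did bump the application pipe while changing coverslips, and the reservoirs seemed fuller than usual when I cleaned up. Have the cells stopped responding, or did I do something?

Most likely your solutions never reached the cells. Zinc should block Hv1 whatever albumin does, so losing both points to their shared delivery, and the full reservoirs suggest little was flowing.

Run dye through the albumin and zinc lines, with a patch pipette parked where a cell would be and the bath flowing as usual.

1. If little or nothing comes out, the bump probably kinked the tubing, let in air or damaged the tip. Check that the valves open, straighten the tubing, flush with a syringe and reprime. Replace the tip if it is crushed.
2. If the stream misses the pipette, the pipe has moved. Realign it, including its height. Check this even if you find a blockage, since you may have both.
3. If the dye arrives properly, rinse it out, patch a cell and pipette zinc straight into the bath, to about 100 µM above any chelator. If that blocks, remake the reservoir solutions. If it doesn't, you may be recording leak or another current, so check for slow activation and reversal near the proton equilibrium potential, then try a fresh coverslip.

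Before using more albumin, confirm that zinc through the manifold blocks and washes off on a spare cell. Log those four cells as suspected delivery failures, excluded because the zinc control failed. Marking the reservoir levels each session will make stalled flow obvious.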